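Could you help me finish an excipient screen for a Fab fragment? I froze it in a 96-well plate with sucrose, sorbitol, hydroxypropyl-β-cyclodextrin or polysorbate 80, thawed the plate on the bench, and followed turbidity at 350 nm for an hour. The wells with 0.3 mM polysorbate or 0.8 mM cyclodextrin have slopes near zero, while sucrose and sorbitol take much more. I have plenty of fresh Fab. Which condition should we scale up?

Choose the condition by how much Fab remains in solution after centrifugation, and hold off scaling up until you know. Your reader only saw what happened after thawing. Turbidity mainly reports large particles, so a well full of aggregates that have stopped growing can also have zero slope.

Repeat the freeze with wider series. Take sucrose, sorbitol and cyclodextrin from well under 1 mM into the tens or hundreds of millimolar. Keep polysorbate around 0.2–0.8 mM. Transfer the thawed samples to tubes and ultracentrifuge them if you can, because a plate spin may leave aggregates suspended. Read each supernatant at 280 nm against its own excipient blank. The precipitated fraction is 1 − A/A₀, where A is that reading and A₀ comes from never-frozen Fab. Advance a condition with no detectable loss, even if its slope ranked poorly.

Your two leads may hold up, since both help some proteins below 1 mM. That benefit varies for reasons that remain untested, and the spin will settle it for your Fab. Finally, confirm the winner's size, folding and antigen binding.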